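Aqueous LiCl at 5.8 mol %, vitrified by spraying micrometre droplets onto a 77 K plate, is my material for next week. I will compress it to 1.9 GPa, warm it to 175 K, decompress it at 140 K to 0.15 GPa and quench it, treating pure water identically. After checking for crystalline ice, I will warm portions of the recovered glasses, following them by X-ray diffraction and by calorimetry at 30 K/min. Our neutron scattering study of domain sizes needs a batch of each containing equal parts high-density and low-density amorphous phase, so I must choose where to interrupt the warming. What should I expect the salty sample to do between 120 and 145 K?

Pure water taken along this route should become expanded high-density amorphous ice. On warming, it should convert sharply to the low-density form at roughly 130 to 140 K, releasing heat as one diffraction halo grows at the expense of another. Stopping halfway makes sense there, but the salty glass must have enough water free to build an open tetrahedral network for the same to apply.

At 5.8 mol %, there are 94.2 divided by 5.8, or about sixteen, waters per ion pair. Lithium holds about four and chloride about six, so around ten are in first hydration shells. The remaining six mostly border those shells. Sharing frees a few, but little water lies beyond the ions' influence, and ions distort the network much as pressure does. The salty glass is therefore already rather like the dense form before compression, with little drive to form a distinct low-density phase afterwards.

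Could water-rich pockets supply one? Spraying onto a cold plate largely prevents segregation, and making pockets later requires ions to migrate. That should be slow until around the glass transition near 140 K, and at 30 K/min the whole interval lasts only fifty seconds. Slower diffraction runs allow more time, but segregation would also invite crystallisation. Ice formed during preparation could mislead too, though the planned check covers that.

The compressed glass can still shed its extra density gradually. Its halo would then pass through intermediate positions, and a halfway position could be mistaken for equal amounts of two phases when the sample has no such domains.

Between 120 and 145 K, I expect continuous relaxation, with one broad halo drifting to lower angle and no sharp conversion exotherm, perhaps with a glass transition towards the top. I am fairly, though not wholly, sure, because this composition is near the crossover and results differ between labs on whether such a glass merely relaxes. The risk is that no interruption temperature gives the required mixture, so I would also prepare a solution near 2 to 3 mol % and require two coexisting halos before committing a batch to neutrons.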